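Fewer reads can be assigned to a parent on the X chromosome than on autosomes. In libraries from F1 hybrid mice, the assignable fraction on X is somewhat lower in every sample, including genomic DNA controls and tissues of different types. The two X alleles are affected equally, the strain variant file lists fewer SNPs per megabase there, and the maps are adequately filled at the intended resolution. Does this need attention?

No, this is expected. A read can only be assigned if it overlaps a strain SNP, and the mouse X generally carries fewer of them than the autosomes, as your variant file shows. Seeing the same shortfall in genomic DNA and across tissues, equally on both alleles, fits that explanation and gives no sign of mapping bias.

Since the maps are filled at the resolution you need, carry on with the analysis. Comparisons between the two X alleles are fair because they use the same SNPs. If you compare X with autosomes, normalise to the assignable fraction in your genomic DNA or use total reads, so that lower SNP density isn't read as lower dosage. Mask any sparse bins identically on both alleles, particularly before moving to finer resolution.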